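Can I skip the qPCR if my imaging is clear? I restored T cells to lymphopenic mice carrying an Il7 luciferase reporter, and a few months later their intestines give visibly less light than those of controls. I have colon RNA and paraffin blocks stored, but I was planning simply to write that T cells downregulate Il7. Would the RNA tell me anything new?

Yes, it could point the other way. The camera adds up light from every producing cell, and your treatment probably changed how many there are. Lymphopenic mice develop IL-7-driven epithelial hyperplasia, which recedes roughly eight to twelve weeks after transfer.

Il7/β-actin barely registers that shrinkage, because epithelium supplies much of the reference RNA too. It comes closer to reporting expression per cell, which can rise as T cells use up IL-7 and seemingly ease repression through the IL-7 receptor. Hypothetically, a third as many cells, each 1.5 times as active, would give half the light and up to 1.5 times the normalized mRNA.

Run the qPCR and cut your blocks. Score crypt height, producers per crypt and Ki67, and look for infiltrates that could dilute epithelial RNA. Then divide relative light by relative producer number. If the answer exceeds one, expect qPCR to rise as well.

Not every lab sees this pattern, so let your own counts decide the wording. For now, you can claim only that total reporter output fell.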